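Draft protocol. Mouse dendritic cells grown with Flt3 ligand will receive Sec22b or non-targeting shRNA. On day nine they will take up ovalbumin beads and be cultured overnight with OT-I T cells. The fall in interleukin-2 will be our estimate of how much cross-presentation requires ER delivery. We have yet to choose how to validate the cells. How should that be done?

Comments. The estimate equates losing a component with losing one of its jobs. Where jobs share parts, the measured deficit includes everything that broke. Deleting a polymerase loop, for example, can take with it a hinge residue that contacts DNA, making a dispensable loop seem essential.

Your equivalent of the hinge may be a second trafficking route, whose loss would make the estimate too high. In mouse marrow-derived cells, Sec22b shRNA can strip away most storage endosomes bearing IRAP and syntaxin 6 while sparing ER and lysosome markers. IRAP deficiency is enough to speed phagosome maturation and reduce cross-presentation. The endosome finding comes from one hairpin and may not hold in your cultures, so validate as follows.

1. Stain Sec22b, IRAP and syntaxin 6 together, with LAMP1 as a marker expected to stay constant.
2. Acquire at least ten unsaturated confocal planes, with the same settings for both groups.
3. Plot each marker's mean intensity against Sec22b, cell by cell.
4. If both endosome markers drop with Sec22b, measure phagosome maturation and phagosomal calnexin separately before assigning the deficit to ER delivery.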